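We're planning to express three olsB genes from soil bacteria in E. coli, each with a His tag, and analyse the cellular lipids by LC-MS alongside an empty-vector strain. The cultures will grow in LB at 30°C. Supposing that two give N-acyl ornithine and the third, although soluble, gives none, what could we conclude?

A screen in living cells relies on the host for substrates, so a blank can reflect the supply as well as the enzyme. That matters for GH3-like ornithine-acylating enzymes, which can be silent in E. coli yet active in supplemented lysate, probably because the cells hold little free fatty acid.

For that explanation to apply, however, the enzyme must need the free acid. OlsB takes its chain from acyl-ACP, which growing E. coli makes continually for its own membranes. Such enzymes can usually be screened in cells, and your two positives would show that both this donor and ornithine were available.

Run the screen as planned and read it in the ordinary way. If the product is absent from the empty-vector strain, report two genes as encoding ornithine N-acyltransferases, and the third as showing no detectable activity under these conditions.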